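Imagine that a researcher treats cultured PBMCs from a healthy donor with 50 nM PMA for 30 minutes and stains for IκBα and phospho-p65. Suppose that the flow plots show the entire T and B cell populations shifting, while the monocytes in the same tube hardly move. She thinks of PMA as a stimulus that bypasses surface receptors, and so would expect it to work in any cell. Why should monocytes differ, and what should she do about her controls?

The reason for the weak monocyte response is unsettled. The pattern itself is established for cultured PBMCs from healthy people: at this dose and time, PMA activates NF-κB throughout the T and B populations, with no need for ionomycin, and fails to do so robustly in monocytes.

The lymphocyte response has a straightforward explanation. PMA activates protein kinase C, which acts upstream of IκB kinase, and IκBα is then degraded. That pathway does not tell us why monocytes behave differently. Nor does the observation show that they could never respond to PMA under other conditions.

Choosing a control does not depend on resolving the cause. Shifted lymphocytes show that the PMA is active, so replacing the stock would miss the point. What she needs is a stimulus to which monocytes respond strongly, and LPS provides it. It must have its own tube alongside PMA, since it does not activate NF-κB in T or B cells at 30 minutes.

For each donor, she should prepare three 200 μL samples containing vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. After 30 minutes in a 37°C water bath, each receives 2 mL of BD Phosflow Lyse/Fix buffer and stays at 37°C for 10 minutes. The cells then spend 30 minutes on ice in BD Perm Buffer II before being blocked and stained for IκBα, phospho-p65 and lineage markers. CD3, CD20 and HLA-DR define the three gates, and each gate is judged against its counterpart in the vehicle sample.

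On the first run, a fourth sample with PMA plus ionomycin provides a comparison for the completeness of the lymphocyte shift. Counting cells in every gate will also reveal whether monocytes are being lost from any tube.

She should retain PMA alone as her T and B cell control and adopt LPS as her monocyte control.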